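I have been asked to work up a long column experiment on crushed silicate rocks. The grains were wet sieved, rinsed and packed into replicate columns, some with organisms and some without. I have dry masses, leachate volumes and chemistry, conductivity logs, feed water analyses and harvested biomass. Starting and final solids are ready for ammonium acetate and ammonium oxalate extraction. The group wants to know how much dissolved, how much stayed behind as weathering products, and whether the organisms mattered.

Freshly crushed rock can give up more to these reagents than the same rock after many months of weathering, even when it has been well rinsed. Basalt is especially prone to this. If I subtract starting yield from final yield, I get new secondary material minus lost initial extractability, which can fall below zero. Raw final yields err the other way because they include primary material.

First, I will extract both sets of solids identically. Each pool in moles is (extract molarity − reagent blank molarity) × extract volume in litres × column dry mass / subsample dry mass.

Next, I will tabulate initial and final acetate-extractable and oxalate-extractable amounts together, calling their difference a net change in extractability. A negative entry will not rule out precipitation.

The comparison that matters most is between treated columns and replicated organism-free columns leached equally long. Both have had time to lose their initial reactivity, so the difference in means gives me a relative biological effect.

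For dissolution, I will separately report cumulative leachate export, less inputs, plus biomass uptake, as a minimum. Adding a negative extraction difference would cancel release that really happened.

I should also check the conductivity logs for an early pulse, which would fit the loss of reactive fines and damaged surfaces. That explanation is inferred, and I have no correction factor to borrow. Solids collected after the pulse might make a better baseline, but this is untested and would miss early precipitates.

Finally, I will compare extract element ratios with those of the primary minerals and glass, and examine the grain surfaces. Supersaturated leachate alone will not establish that anything precipitated. Without independent evidence, I will call secondary formation unresolved and present the final pools as upper bounds on the secondary material these reagents recover.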